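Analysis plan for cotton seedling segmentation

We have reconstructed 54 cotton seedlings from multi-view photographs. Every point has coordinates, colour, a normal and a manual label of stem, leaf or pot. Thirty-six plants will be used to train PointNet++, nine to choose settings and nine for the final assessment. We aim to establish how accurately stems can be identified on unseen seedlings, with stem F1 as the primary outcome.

We will search coordinate jitter well beyond realistic levels, because sensor-scale noise may leave overfitting untouched, whereas noise that obliterates organ shapes can add around 15 points of stem F1. Each training load will receive fresh, unclipped Gaussian noise per coordinate, with standard deviation 0, 2, 4, 8 or 12% of plant height. Colours, precomputed normals, labels and evaluation clouds will remain unchanged. We will extend the range while seed-averaged validation stem F1 rises and select within its plateau, regardless of appearance. As supporting evidence is limited, the nine reserved plants must confirm any benefit.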